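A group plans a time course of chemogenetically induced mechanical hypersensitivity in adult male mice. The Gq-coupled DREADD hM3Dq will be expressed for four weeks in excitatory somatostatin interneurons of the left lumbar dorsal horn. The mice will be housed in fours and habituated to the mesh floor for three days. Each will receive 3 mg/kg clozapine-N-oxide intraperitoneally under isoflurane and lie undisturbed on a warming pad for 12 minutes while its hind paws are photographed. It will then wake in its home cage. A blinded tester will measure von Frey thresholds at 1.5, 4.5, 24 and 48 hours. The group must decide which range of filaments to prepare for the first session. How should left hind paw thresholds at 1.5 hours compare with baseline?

Your starting expectation should be a fall in threshold, because excitatory somatostatin interneurons pass mechanical input into dorsal horn pain circuits, and hM3Dq makes them more excitable. Four weeks is adequate for expression, and 3 mg/kg is ordinarily an effective dose. The issue is whether anything would hide or imitate that fall at 1.5 hours.

Isoflurane could suppress withdrawal, but about 90 − 12 = 78 minutes will have passed since the photography ended, which is ample for recovery from a brief exposure. The warming pad also makes lingering hypothermia unlikely. Anesthesia might dampen the first minutes of circuit activity, but it does not prevent the drug from reaching its receptor. Activation typically lasts for hours, so most of the drive before testing will occur in awake animals.

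Could the paw handling itself sensitize them? Photographing an undisturbed mouse supplies no noxious stimulus. Novelty and tester expectation are addressed by your habituation and blinding. Cage mates can influence one another's sensitivity, but that would tend to lower thresholds in both paws and would not reverse the predicted change.

Conversion of clozapine-N-oxide to clozapine could cause some sedation, although at this dose it is unlikely to conceal a strong segmental effect. It would also act on both sides, whereas your manipulation should mainly affect the left.

The possibility your design leaves more open is that activating these neurons provokes spontaneous licking, biting or guarding after the mice wake. Self-inflicted irritation could then contribute to a low threshold, and spontaneous lifts could be mistaken for responses. That is a risk to interpretation, and the photographs would be too early to reveal it, but it points toward the same filaments.

I expect left hind paw thresholds to be clearly below baseline at 1.5 hours, with high confidence in the direction and less in the size. Prepare a series from about 0.008 g to 2 g, so that you resolve the low end while still covering baseline. As one precaution, have the tester inspect the paw before testing and apply filaments only while it rests quietly on the mesh.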